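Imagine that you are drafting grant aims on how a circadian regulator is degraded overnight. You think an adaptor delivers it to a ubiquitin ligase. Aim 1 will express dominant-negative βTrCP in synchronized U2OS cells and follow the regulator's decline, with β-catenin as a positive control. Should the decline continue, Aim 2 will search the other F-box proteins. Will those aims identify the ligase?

Look at the step between your aims. It assumes that a construct which protects β-catenin will protect every βTrCP target. Yet with HIV-1 Vpu, this construct rescues CD4 and misses another effect that requires βTrCP, perhaps through side effects on the assay or incomplete inhibition. I can't tell you the odds for a clock protein, but if it happens, Aim 2 searches a list from which you have removed the answer.

So add two arms to Aim 1. One gets MLN4924, at 1 μM for 24 hours. The other gets dominant-negative Cullin1, at 100 ng per 35 mm dish. Run them with and without the adaptor, keeping vehicle, empty vector and β-catenin controls. If both protect β-catenin and neither protects your regulator, SCF ligases become a lower priority. Any other outcome keeps βTrCP alive, particularly rescue by the Cullin1 construct. Remember that the drug hits all cullin ligases, and neither arm tells you the F-box protein.

For that, you knock out βTrCP1 and βTrCP2 together and sequence every allele. You might struggle to eliminate βTrCP2, so a little remaining degradation could be either residual ligase or an independent route.

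Then put each paralog back by itself. Why separately? Either will serve for NF-κB substrates, but Vpu leans on βTrCP2 to degrade CD4 and tetherin. You cannot assume they are equivalent.

Finally, for supporting evidence, compare your adaptor with its ligase-binding mutant in parental, knockout and add-back cells. They should converge in the knockout only if the mutation spares everything else that matters. Vpu's serine mutant can lose AP-1/AP-2 binding too, so you can see why a lingering gap needn't imply a second ligase.

Your criterion is that overnight degradation largely disappears in the knockout and returns with add-back. Make that Aim 2, and move the F-box search to alternative approaches.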